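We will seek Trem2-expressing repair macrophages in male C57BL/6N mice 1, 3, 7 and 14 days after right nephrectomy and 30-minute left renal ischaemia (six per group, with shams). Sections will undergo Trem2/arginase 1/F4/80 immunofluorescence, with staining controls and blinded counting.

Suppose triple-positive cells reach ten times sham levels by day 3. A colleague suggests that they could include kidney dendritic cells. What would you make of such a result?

I would read the result as a real accumulation of Trem2-expressing macrophages with a repair-associated phenotype. A few dendritic cells might be counted among them, but they are very unlikely to explain a tenfold rise.

The colleague's suggestion has a reasonable basis. Kidney mononuclear phagocytes share markers, and many resident F4/80-positive cells also carry CD11c and MHC class II, which is why they were long described as dendritic cells. If identification rested on F4/80 alone, that overlap would deserve more attention.

Here, however, each counted cell must also express Trem2 and arginase 1. Conventional dendritic cells are generally low or negative for F4/80 and are not a usual source of either of the other proteins, whereas the combination is characteristic of macrophages clearing dead cells in injured tissue. Conventional dendritic cells are also a minority of kidney phagocytes. To overturn the conclusion, they would have to acquire all three markers and supply most of the increase. Even if, as a deliberately generous illustration, a fifth of the day 3 cells were dendritic cells and none of the sham cells were, macrophages would still have risen eightfold.

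The timing also fits. Monocytes enter the kidney during the first day after ischaemia, and by about day 3 macrophages are shifting towards debris clearance and support of tubular regeneration. The shams account for the effects of surgical exposure, while the staining controls and blinded counting guard against background signal and observer bias.

I would report a tenfold increase in Trem2-positive, arginase 1-positive macrophages by day 3, keep the staining panel as planned, and use days 7 and 14 to see whether the population recedes or persists as the tubules recover.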